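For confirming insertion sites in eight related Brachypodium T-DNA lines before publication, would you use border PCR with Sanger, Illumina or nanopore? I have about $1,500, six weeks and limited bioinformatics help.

I'd use border PCR with Sanger, assuming you already have predicted sites. It should cost roughly $300 to $500, take two weeks and need no bioinformatics.

Design genomic primers about 500 bases either side of each site, using the right reference, usually Bd21-3. Pair each with outward-facing left and right border primers in separate reactions, because inverted repeats often put the same border at both ends. Sequence both junctions, and run the two genomic primers together to check zygosity, with wild-type and water controls. If some lines descend from one transformation event, they can share an assay, but run it on each.

This confirms the known sites but won't exclude additional insertions or large flanking rearrangements. Even lines sharing an insertion might differ beside it, so report flanking structure as undetermined in any line without its own genome sequence. Choose nanopore if the sites are unknown, a junction won't amplify, lines sharing an insertion differ unexpectedly, or your manuscript claims a single insertion. Aim for 15 to 20 times coverage, about 4 to 5.5 Gb per line, and get a quote including analysis, since all eight could exceed your budget. Illumina is better when you also want background SNPs, but it resolves tandem inserts poorly.

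Order primers now and freeze young leaf tissue at the same time. Anything unresolved after two weeks can then go straight for nanopore with the remaining money.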